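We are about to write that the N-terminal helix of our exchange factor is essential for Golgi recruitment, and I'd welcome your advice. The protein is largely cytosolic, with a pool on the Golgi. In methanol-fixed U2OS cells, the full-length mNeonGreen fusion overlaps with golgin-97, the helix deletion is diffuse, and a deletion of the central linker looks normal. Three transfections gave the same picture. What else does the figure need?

It needs live measurements of both deletions. Methanol can erase real targeting, so the helix may be less important than it appears. Processing can also remove soluble protein and leave a convincing Golgi remnant, so the linker deletion could be badly impaired even though its neighbor looks diffuse. Repeating the fixation would repeat either error.

Express the constructs at similar, near-endogenous levels, with free mNeonGreen as a baseline. Label with 1 µM BODIPY TR ceramide–BSA for 30 minutes at 37°C, wash, and chase for 30 minutes. Acquire unsaturated live confocal images at 37°C with the cytosol detectable.

Threshold the ceramide channel at its mean plus five standard deviations, inspect the masks, and settle on one rule. After background subtraction, divide summed green signal in the mask by that in the whole cell and multiply by 100. Compare with full length, using 20–30 cells each across transfections.

Not every protein suffers these distortions, and reports conflict, so show live and methanol images together. Then test secretion with the endogenous factor inactivated. For now, describe both regions' roles as unresolved.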